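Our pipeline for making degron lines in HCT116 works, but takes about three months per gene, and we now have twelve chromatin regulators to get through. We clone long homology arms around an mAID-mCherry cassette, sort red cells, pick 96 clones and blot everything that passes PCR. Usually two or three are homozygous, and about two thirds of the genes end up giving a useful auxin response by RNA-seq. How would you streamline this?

I'd replace the red sort with double drug selection, since your biggest loss is screening 96 clones for two or three homozygotes. Make two donors, one with separately expressed neomycin resistance and one with hygromycin resistance, and transfect them together. HCT116 is near diploid, so double survivors are strongly enriched for tagging of both alleles, and 12 to 24 clones should usually do.

Use just a linker, mAID and HA unless you need live imaging. A fluorescent protein can partly disable some targets, so untreated cells already resemble a knockdown and the auxin response shrinks.

Drop the long arms too. About 200 bp per side works in HCT116, so you can order all twelve sets as synthetic fragments now, with the guide sites disrupted. Electroporate with Cas9 RNP, allow two or three days of recovery, then select with about 700 µg/ml G418 and 100 µg/ml hygromycin, adjusted by kill curve. Plate sparsely and pick colonies directly after about two weeks. For stubborn loci, add 1 to 2 µM M3814 for the first 24 hours to suppress end joining.

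Genotype crude lysates for both junctions and loss of the wild-type band, and blot only the best four for HA, with and without auxin. Sequence the junctions and freeze two or three clones. Expect six to eight weeks per gene, with staggered batches of four bringing the set within roughly four months. Include a previously successful gene in the first batch as a benchmark.

If you still use wild-type OsTIR1, start from an OsTIR1(F74G) parent with 1 µM 5-Ph-IAA, which greatly reduces basal degradation. Genes needing an N-terminal tag will need the marker upstream, joined through a 2A peptide. If you'd rather keep sorting, sort on transient fluorescent Cas9, or collect double positives from red and green donors where you need imaging.

Two thirds responding is respectable for chromatin regulators. Before sequencing, require about 90% depletion within a few hours, including from chromatin. Sequence the untagged parent too, with and without auxin, since even small tags can do harm. If a well-depleted line shows little and already differs markedly from the parent untreated, try a smaller or relocated tag. Otherwise, try nascent RNA labelling at two to six hours with spike-ins, and consider a redundant paralogue before rebuilding it. Existing mCherry lines that match the parent can stay.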